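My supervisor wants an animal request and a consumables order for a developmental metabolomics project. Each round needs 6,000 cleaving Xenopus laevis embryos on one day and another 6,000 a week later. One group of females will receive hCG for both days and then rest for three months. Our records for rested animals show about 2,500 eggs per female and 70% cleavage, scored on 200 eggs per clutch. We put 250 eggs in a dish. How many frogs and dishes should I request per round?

Both orders depend on how many embryos a female supplies on her second day. Simply doubling the first day's requirements would suggest four frogs and 70 dishes, but that assumes her eggs fertilise equally well both times. After a seven-day interval I should expect a similar number of eggs, since the ovary is not emptied by one ovulation, and allow for about a third less cleavage.

1. For day one, I need 6,000 / 0.70, or about 8,600 eggs. That fills 35 dishes.

2. For day two, I keep the yield at 2,500 eggs and set cleavage to 0.65 × 0.70 = 0.455.

3. The second target therefore takes 6,000 / 0.455, or about 13,200 eggs. That fills 53 dishes.

4. The second day sets the group size. Dividing 13,200 by 2,500 gives 5.3, which rounds up to six females. Four would supply only about 4,550 embryos, even if I used every egg.

5. Clutches vary enormously and some fail, so I will ask for a seventh female as a margin. I will order 88 dishes plus spares, keep each clutch separate, and score cleavage early enough to fertilise more.

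6. The request must seek ethical approval for the paired inductions. Ovulation raises stress hormone levels, more so the second time, although they appear to recover during the rest. What is known comes from young, well-fed adults and does not justify continuous weekly induction or establish lifelong safety.

7. I will mark 0.65 as provisional, because the fall in cleavage is less secure than the unchanged yield and may be smaller here. After several rounds I will recalculate it as mean day-two cleavage divided by mean day-one cleavage. I will also request a few rested females to fertilise with the same sperm on second days, so that poor sperm is not mistaken for an effect of re-induction.

The core request is seven females and at least 88 dishes per round, with the comparison animals listed separately.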